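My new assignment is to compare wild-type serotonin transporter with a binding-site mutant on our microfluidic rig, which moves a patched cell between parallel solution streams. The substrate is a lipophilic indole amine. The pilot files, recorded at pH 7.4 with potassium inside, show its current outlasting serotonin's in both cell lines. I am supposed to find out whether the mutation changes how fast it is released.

Most people would move the cell into a buffer lane and compare time constants. But this amine can soak into the cell uncharged, then drift out and restart transport. I might just be timing how each cell empties.

I'll make every lane pH 5.5 from the first recording, which lowers the uncharged fraction roughly 80-fold, and check that both constructs still respond well to serotonin. Acid should largely repair the amplitudes, but the tails could still fool me.

So the lane beside the substrate gets 100 µM cocaine, also at pH 5.5. After 5 seconds at five to ten times each construct's Km, I'll cross into it within 100 ms, with no buffer between. I must confirm that cocaine still blocks the mutant rapidly. Then I'll fit single exponentials against each construct's identically treated serotonin reference.

If the lag vanishes altogether, it was rebinding, and release remains unresolved. If it survives, slow release or a slow conformational change becomes credible. This hasn't worked uniformly across labs, so whoever runs it should include a buffer lane for comparison.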